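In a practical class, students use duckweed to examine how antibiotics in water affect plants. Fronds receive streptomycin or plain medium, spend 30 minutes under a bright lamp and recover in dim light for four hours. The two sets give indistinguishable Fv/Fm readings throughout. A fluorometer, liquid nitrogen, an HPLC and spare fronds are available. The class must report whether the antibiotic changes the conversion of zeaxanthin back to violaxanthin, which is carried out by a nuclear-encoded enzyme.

**Question 1. Can the class already answer "no change"?**

It cannot. In leaves, streptomycin can slow this conversion even when Fv/Fm is the same as in controls. Nuclear encoding means only that chloroplast ribosomes do not make the enzyme. Its activity can still suffer indirectly, possibly when photosystem II repair stops.

**Question 2. Which measurement would settle the matter?**

The students need a pigment time course from each set. They should harvest before the lamp, as it goes off and during recovery, reading Fv/Fm after five minutes in darkness and then freezing those fronds. HPLC gives zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V), from which they calculate 100 × (Z + 0.5A)/(V + A + Z). Treated fronds that peak equally but stay high longer have reduced epoxidation.

**Question 3. What if the pigment curves also agree?**

Duckweed may not respond, as the evidence for this effect is narrow. Before concluding that, the class should check that its replicates could reveal a difference near ten percentage points. It should also demonstrate uptake by showing that streptomycin stops Fv/Fm recovering after severe stress.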